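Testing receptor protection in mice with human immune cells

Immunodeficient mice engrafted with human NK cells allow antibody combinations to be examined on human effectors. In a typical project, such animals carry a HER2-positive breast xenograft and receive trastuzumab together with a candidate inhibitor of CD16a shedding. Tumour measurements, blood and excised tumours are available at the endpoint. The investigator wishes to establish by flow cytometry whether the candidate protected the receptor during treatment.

The choice of tissue matters more than any staining detail, and the primary sample should be blood. Although NK cells meet coated targets in the tumour, their surface CD16a there may fall during effective treatment. The likely reason is that synthesis and internalisation, influenced by receptor engagement and cytokines such as TGF-β, continue to act when cleavage stops. Low intratumoural staining therefore does not establish failure.

1. Form isotype, trastuzumab and combination groups of about 7–10 animals, balanced for NK cell donor. Include the inhibitor alone if possible.
2. Confirm that the anti-human CD16 detection clone does not compete with the inhibitor.
3. Collect anticoagulated blood at a fixed time, such as day 21. Lyse red cells and stain promptly in the cold.
4. Gate live singlets that are human CD45⁺, CD3⁻ and CD56⁺, excluding myeloid cells. CD16 must play no part in this gate, or cells that have shed it will be missed.
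5. Place the positive boundary with a fluorescence-minus-one control. For each animal, calculate 100 × CD16a⁺ NK cells / all NK cells.
6. Compare trastuzumab with isotype. Unless there is a loss, rescue cannot be demonstrated.
7. Compare the combination with trastuzumab. A higher value, following a confirmed loss, supports blockade of shedding.

When the outcome is ambiguous, stimulate NK cells with PMA with and without the inhibitor. An active inhibitor should both retain surface CD16a and reduce the soluble form. Cells expressing non-cleavable CD16a help to reveal effects unrelated to shedding, including a slight reduction in staining caused by the inhibitor itself.

This approach rests on limited experience with cetuximab and one blocker in Fcγ receptor-humanised mice. Neither another host nor another partner antibody is guaranteed to behave alike, so estimate both differences in a pilot before setting acceptance limits.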